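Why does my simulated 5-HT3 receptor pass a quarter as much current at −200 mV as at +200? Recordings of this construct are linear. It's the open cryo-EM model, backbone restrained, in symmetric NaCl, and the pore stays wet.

My best bet is that the restraints hold the extracellular domain too compact. Narrow entrances, particularly the lateral gaps between subunits, can starve even a wet, open pore of incoming sodium and so cut inward current. How much 5-HT3 relies on those gaps is uncertain, so test this as below.

Check the counts first, though. Wild-type 5-HT3A conducts around 1 pS or less, roughly one crossing per microsecond at 200 mV, and even the high-conductance QDA mutant gives only about 50. Eight crossings against two could be noise, whereas 80 against 20 across replicas is real. If it holds up, I'd consider these causes in order:

- The extracellular entrances may be too narrow. Relax several replicas for about 1 µs without backbone restraints or voltage, with the agonist weakly tethered. Pick two still-open snapshots after RMSD and entrance widths plateau, and restrain each backbone to its snapshot at 5 kcal/mol/Å². Some rectification may remain. If the pore collapses, try restraining only the pore.
- The −1′ ring or the intracellular portals may be held too tight. Look for sodium queuing there at −200 mV. Reduce the restraints to about 0.1 kcal/mol/Å², or use distance restraints between M2 helices and free the portals.
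- The model's charges may differ from the recorded construct's. Check the three MA helix arginines replaced in QDA, missing loops, charged termini at chain breaks and protonation of the −1′ glutamates. Correct any mismatch and cap the artificial ends.
- Sodium may be sticking to carboxylates and obstructing the pore. Residence times of tens of nanoseconds would point this way. Check that the sodium NBFIX terms are loaded if you use CHARMM, and compare with KCl.
- You may be beyond the recorded voltage range. Linearity to ±100 mV doesn't guarantee it at ±200, so compare at matching voltages if you can afford the sampling.

The quickest way to separate these needs no new simulation: plot sodium and chloride density along the whole channel at each polarity, and split the current by species. A sodium-depleted extracellular vestibule at −200 mV, with few lateral or apical entries, points to the entrances. Appreciable chloride current would point towards wrong charges or an overly wide filter.

Then simulate the transmembrane domain alone. A linear result implicates the removed domains, though it overestimates conductance. Rerun the full receptor at both polarities with the most likely fix, using three replicas each. Continued strong rectification is a reason to try another open structure.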